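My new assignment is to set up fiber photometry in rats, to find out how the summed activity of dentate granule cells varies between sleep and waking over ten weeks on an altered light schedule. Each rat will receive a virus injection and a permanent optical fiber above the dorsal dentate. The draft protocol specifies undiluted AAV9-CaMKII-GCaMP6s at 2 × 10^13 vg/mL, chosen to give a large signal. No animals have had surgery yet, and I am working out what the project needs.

A photometry signal arises when calcium binds an indicator inside the labeled neurons, so I am adding a calcium buffer to the cells I want to observe. In mice, strong expression of GCaMP6s or jGCaMP8s in granule cells can cause generalized seizures, possibly through that buffering. The evidence is limited, and I do not know how well it transfers to rats. Still, seizures would wreck a sleep study, so their risk outranks signal size.

1. I will replace GCaMP6s with GCaMP6f and accept losing some small events. It is much less likely to cause seizures in mice, although it is not proven harmless. I will not count on a different promoter to protect the animals.
2. I will test a dilution series in rats carrying the fiber for all ten weeks, and choose the lowest dose with a usable signal. If only a slow indicator works, this step becomes essential.
3. I will collect 24–48 hours of EEG, EMG and video each week from pilot rats and GFP controls. In mice, seizures typically peak at weeks 6–8 and then subside, and they may start at weeks 2–4 with implanted fibers. A first and last check would not be enough.
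4. I will calculate 19–23 Hz power in 5-second windows advanced by 2 seconds, mark values more than 2–3 standard deviations above the mean, and verify them by eye. Because those settings come from mice, I will also read unflagged stretches.
5. I will scan the photometry for enormous events that creep upward, rise sharply, plateau for a long time and fall. This only supplements the EEG.
6. I will report affected rats and analyze them separately. Rats on a normal light schedule, matched for time since injection, will help me distinguish a lighting effect from rising excitability.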